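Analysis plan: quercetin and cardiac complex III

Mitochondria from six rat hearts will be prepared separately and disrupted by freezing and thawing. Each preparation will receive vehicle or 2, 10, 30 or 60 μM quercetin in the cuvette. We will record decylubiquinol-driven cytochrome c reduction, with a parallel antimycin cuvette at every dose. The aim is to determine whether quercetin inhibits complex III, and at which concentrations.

The primary analysis will establish which measured rate changes. Quercetin can reduce cytochrome c, and such side reactions may run differently when the enzyme is blocked. Even dose-matched subtraction could therefore mimic inhibition.

We will retain the initial total rate (T), the antimycin rate (B) and S = T − B. Changes from each heart's own vehicle will be partitioned as ΔS = ΔT − ΔB, with 95% confidence intervals across hearts. The main figure will show all three rates against dose in nmol/min/mg.

A decline in T with stable B will count as support for inhibition. An increase in B with steady T will be reported as suggesting nonspecific electron transfer, with inhibition unestablished. If T falls while B rises, we will allow for both. A wide interval for ΔT will be called inconclusive.

Any increase in B will prompt mitochondria-free tests of quercetin with cytochrome c, quinol and both, although negative results cannot exclude a bypass requiring mitochondrial material. Because side reactions can also mask inhibition, claims about catalysis will await oxygen consumption measurements.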